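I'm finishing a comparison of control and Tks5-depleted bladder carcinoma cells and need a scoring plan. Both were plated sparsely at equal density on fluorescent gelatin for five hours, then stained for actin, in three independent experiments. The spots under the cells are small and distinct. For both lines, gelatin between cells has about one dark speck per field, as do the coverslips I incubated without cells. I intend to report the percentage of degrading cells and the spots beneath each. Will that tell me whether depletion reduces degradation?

Yes, your plan fits these data. Scoring only beneath cells becomes misleading when they also digest gelatin at a distance, for example by releasing protease on vesicles. That produces more spots between cells than on a coverslip that never held any. Your open gelatin matches the cell-free coverslips in both lines, so there is no detectable distant degradation to miss. Go ahead with the usual analysis.

1. Code the image files so that whoever scores them does not know the line. Use fields chosen without looking at the gelatin channel, taken with the same settings.
2. Threshold the actin image and fill holes to obtain each cell's outline. Apply one rule to cells cut by the image edge, such as excluding them all.
3. Count the dark spots within each outline. Yours are distinct, so counts are suitable. If you automate, set one threshold and size limit against manual counts, confirm that small spots are retained, and keep those settings for both lines.
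4. Run the same detection on the cell-free coverslips to estimate how often a coating flaw would be scored as a spot.
5. Check whether the spots overlap actin puncta. Overlap supports describing them as invadopodia.
6. Calculate the percentage of degrading cells as 100 × cells with underlying spots ÷ all cells.
7. Calculate local activity as underlying spots ÷ degrading cells. Keeping both numbers shows whether depletion leaves fewer cells able to degrade, makes each active cell weaker, or does both.
8. Obtain one value of each measure per line per experiment. Compare the lines using the three experiments as replicates, and show the individual values with the size of the difference.

A consistent fall in either measure supports reduced degradation after depletion under these conditions. Mention in your methods that spots between cells did not exceed the blank. You do not need live tracking or conditioned-medium assays to answer this question.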